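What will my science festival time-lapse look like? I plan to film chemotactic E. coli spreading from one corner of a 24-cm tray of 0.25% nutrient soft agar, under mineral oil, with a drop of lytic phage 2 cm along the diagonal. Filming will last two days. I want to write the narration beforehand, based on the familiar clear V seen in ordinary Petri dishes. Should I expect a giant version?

Best answer: Drying is the usual fear with such a long film, but your oil takes care of that.

Think instead about scaling up a pattern that is still developing. A bigger arena gives it more time as well as more space, so influences too slow to show in a small one can take over and change its shape.

The slow influence here is leftover attractant. The bacteria advance by eating it and swimming towards places where more remains. Inside the V, the phage has removed the eaters, so cells along both sides begin to veer inward. A narration promising an ever widening empty zone could end up playing over footage of the bacteria surrounding it.

Expect the V to be temporary. Its sides should curve together and meet at a notch that lags behind the rest of the front. From there, a small infection can ride along with the bacteria, drawing a thin clear tail. For a front moving about 5 mm an hour, look for bending after about a day and meeting at roughly 15 cm, well beyond the rim of a Petri dish.

Film a full-size, 48-hour rehearsal before recording any words. Try several phage dilutions, since some phages need only a few particles to establish the travelling infection and others need thousands. Write the ending from the frames in which the trail has reached a constant width and its tip stays with the front.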